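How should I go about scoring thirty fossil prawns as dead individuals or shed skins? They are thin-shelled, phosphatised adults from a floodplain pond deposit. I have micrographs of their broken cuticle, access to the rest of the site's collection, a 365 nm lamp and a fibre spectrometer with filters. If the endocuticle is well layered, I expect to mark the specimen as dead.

Base your scoring on body muscle, after confirming in the site collection that those beds routinely preserve it. If they don't, an empty shell is no sign of moulting.

Layering is an unsafe substitute. Limited observations on one freshwater species show that thin-shelled moults can retain even fine inner laminae, and yours might too. The following routine is practical, though its accuracy is unmeasured.

1. Inspect each prawn in ordinary light and under your lamp, marking possible muscle. Expect cuticle to glow as well.

2. Fit a 410 nm long-pass filter ahead of the detector and collect emission from spots of roughly 1 mm² under the lamp.

3. Divide each spectrum by its maximum and overlay it on known muscle and cuticle from your pond deposit. Look for the additional broad 500–700 nm band that phosphatised muscle can give.

4. Accept carapace loss as support for moulting only in articulated bodies covered quickly in quiet water.

Mark muscle-bearing prawns as dead. Provided the beds pass your check, mark cuticle-only ones as probable moults, and leave the remainder unassigned.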